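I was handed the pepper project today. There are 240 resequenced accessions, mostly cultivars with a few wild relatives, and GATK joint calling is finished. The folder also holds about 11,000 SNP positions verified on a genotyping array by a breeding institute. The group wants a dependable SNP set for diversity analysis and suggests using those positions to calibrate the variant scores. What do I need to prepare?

The array tells me these polymorphisms exist, but our reads may measure some of them badly. If I use them all, VariantRecalibrator will learn that poor mapping and strand bias are acceptable. The 99.9% tranche will then push its cutoff down to retain those markers, letting in many likely false SNPs. So I will first extract the marker records from our raw calls and discard any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Only the survivors become training and truth, and then I will recalibrate the full raw callset.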